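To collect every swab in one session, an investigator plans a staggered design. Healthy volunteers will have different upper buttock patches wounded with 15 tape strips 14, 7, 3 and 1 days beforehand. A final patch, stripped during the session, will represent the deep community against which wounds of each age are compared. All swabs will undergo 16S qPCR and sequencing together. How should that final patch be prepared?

Stripping it to match the wounds could yield a "deep community" made of background DNA. To see why, let a swab taken after n strips contain S(n) skin-derived copies and B background copies. If a taxon makes up fractions p and b of those sources, its expected share of reads is roughly

f = [S(n)p + Bb] / [S(n) + B].

Thus f approximates p only when S(n) is well above B. The outer layers supply most recoverable bacterial DNA, and about 15 strips at this site can make S(n) undetectable. As S(n) approaches zero, f approaches b, whenever the swab is taken. Baseline depth must therefore be chosen by signal, separately from wound depth.

The formula cannot supply the count, and results differ across labs. In three to five volunteers, measure S(n) + B by qPCR on separate patches at 0, 5, 10, 15 and 30 strips, estimating B from swab, tape and extraction blanks. If 10 reliably exceeds the blanks and 15 doesn't, prepare separate baselines at 0, 5 and 10. Otherwise, try the deepest reliable level and adjust the wounds accordingly.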